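Does a fading coating mean that it has decomposed? On filters layered with molybdenum disulfide and charged polymer, it may simply have peeled away in water, probably because it never sat tightly against its backing. A short, warm drying step guards against this. Material that seems destroyed may only have come unstuck.

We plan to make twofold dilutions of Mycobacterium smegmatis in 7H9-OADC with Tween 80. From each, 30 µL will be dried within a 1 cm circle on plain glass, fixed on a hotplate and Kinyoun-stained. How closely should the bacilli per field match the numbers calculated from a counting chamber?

The calculation assumes that everything laid down survives wetting, but liquids readily lift a feebly attached film.

- The dried bacilli correspond to the coating.
- The slide corresponds to its backing.
- Stain, decolouriser and rinses act as the water.

Expect counts well below prediction, with dilute samples perhaps appearing empty. You might wrongly blame the chamber or your pipetting.

Unlike the filter, this smear needs more than warmth. The broth's albumin holds cells poorly after heat alone, and becomes an effective adhesive under UV-C. Fix at 65°C for 2 hours, then irradiate the uncovered smears for 10 minutes at about 3.5 mW/cm², or for at least 4 hours with a cabinet's germicidal lamp. Validate the sparsest dilutions separately, because UV can weaken acid-fast staining.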